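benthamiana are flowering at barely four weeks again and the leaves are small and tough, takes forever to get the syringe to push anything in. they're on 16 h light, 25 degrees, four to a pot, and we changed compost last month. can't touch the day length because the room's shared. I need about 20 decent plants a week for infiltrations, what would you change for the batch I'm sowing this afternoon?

I'd go to one plant per pot and feed them, because crowding and hunger are the likeliest causes of small, tough leaves and early flowers. Your 16 hours and 25 degrees are fine for benthamiana.

- Sow enough for about 26 plants each week, and move seedlings into individual 9 to 10 cm pots at 10 to 14 days.
- Use the old compost if you can, since the new one may be leaner or dry out faster. If the trouble predates the switch, crowding is the better suspect.
- Give a balanced liquid feed at about 100 to 150 ppm nitrogen weekly, starting a week after transplanting.
- Keep the compost evenly moist and space the pots so the leaves don't overlap.
- Aim for roughly 100 to 150 micromoles of light per square metre per second, using a dimmer shelf or shade mesh if yours is much brighter.

Grow a few in each compost side by side, and you should know within three weeks whether it matters. If both sets stay tough, move them away from the air vents and find the coolest spot.

Infiltrate before buds appear, sowing to use them at three and a half to four weeks if necessary. Watering and covering them an hour or two beforehand helps open the stomata, and a tiny needle nick underneath gets stubborn leaves to fill.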